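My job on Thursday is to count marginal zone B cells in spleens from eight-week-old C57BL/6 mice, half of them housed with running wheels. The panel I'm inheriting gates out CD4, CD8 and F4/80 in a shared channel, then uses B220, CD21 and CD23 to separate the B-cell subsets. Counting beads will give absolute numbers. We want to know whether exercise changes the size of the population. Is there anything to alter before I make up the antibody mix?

The ingredient that makes me pause is CD4. Gating it out is a mistake in LEW rat spleen, where most marginal zone B cells have it on their surface and would be thrown away in large numbers alongside the T cells.

But my animals are C57BL/6 mice. Their marginal zone B cells are CD4-negative, and the usual exclusion gate spares them, so I have no reason to add a control or swap an antibody. I'll make up the inherited mix, count the B220-positive, CD21-high, CD23-low cells, and compare the two housing groups.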